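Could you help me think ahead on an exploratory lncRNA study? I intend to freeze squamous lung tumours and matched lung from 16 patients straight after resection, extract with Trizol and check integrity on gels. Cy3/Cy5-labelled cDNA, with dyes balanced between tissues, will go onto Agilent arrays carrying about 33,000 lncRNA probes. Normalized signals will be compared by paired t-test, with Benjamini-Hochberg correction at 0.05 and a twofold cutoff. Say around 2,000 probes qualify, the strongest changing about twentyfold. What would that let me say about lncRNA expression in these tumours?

My first question is whether the arrays could manufacture a result this large. Dye bias can be probe specific, but balancing dyes between tissues stops it from tracking tumour status. Prompt freezing and integrity checks make systematic degradation an unlikely explanation. Cross-hybridization and noise near background could mislead me about individual lncRNAs, many of which are weakly expressed, but they would have to produce consistent twofold differences across a large share of 2,000 probes to overturn the overall picture. I don't find that plausible.

Next I wonder whether these 16 patients could be peculiar. Pairing removes much of the variation between people, and one or two unusual tumours tend to inflate the variance rather than pass a paired test. The correction aims to keep false discoveries to about 5%, loosely a hundred probes on a list this size, although the added fold filter makes that approximate. Another cohort would reshuffle borderline hits and probably shrink the largest estimates, but I'd expect the broad pattern to hold.

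I also think about cell composition, since squamous tumour and largely alveolar lung contain different cells. That probably contributes substantially, but those are still real differences between the tissues. It would only undermine a claim that the changes arose within cancer cells or drive the disease.

So I'd be comfortable saying that lncRNA expression differs widely between these squamous tumours and matched lung, with about 6% of the probes changing at least twofold and the strongest about twentyfold. I'd report probes until they have been mapped to distinct transcripts, and separate increases from decreases. That is a sound exploratory result and a useful candidate list. Before building on any particular lncRNA, I'd confirm it by RT-qPCR, ideally in additional pairs, and leave function and biomarker value for follow-up work.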